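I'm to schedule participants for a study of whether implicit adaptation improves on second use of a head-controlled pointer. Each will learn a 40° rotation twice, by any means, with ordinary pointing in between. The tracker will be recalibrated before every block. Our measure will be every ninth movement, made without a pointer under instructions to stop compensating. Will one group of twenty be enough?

Sensor drift is the obvious fear, but recalibration deals with it. What bothers me is counting a disabled contribution as zero, when even a faint remnant can rival a small signal. In neural tracing, slight expression of a supposedly silent receptor probably labels bystander cells, which then swell a sparse count of connections.

My remnant would be intentional aiming. In hand reaching it returns rapidly on reexposure and probably spills into interleaved probes, giving apparent implicit savings where none exist. I can only suspect this for head movements, but recruiting more people wouldn't cure it.

Before fixing numbers, I'll pilot our task beside a version without switching, where the pointer follows a fixed path 15° off target and users knowingly ignore it. Both will end each exposure with ten no-feedback cycles. An early gain confined to the probes would point towards leakage. I'll size the study on the fixed-path measure, and book a first-exposure group with matched ordinary pointing, since washout feedback alone may make relearning smaller.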